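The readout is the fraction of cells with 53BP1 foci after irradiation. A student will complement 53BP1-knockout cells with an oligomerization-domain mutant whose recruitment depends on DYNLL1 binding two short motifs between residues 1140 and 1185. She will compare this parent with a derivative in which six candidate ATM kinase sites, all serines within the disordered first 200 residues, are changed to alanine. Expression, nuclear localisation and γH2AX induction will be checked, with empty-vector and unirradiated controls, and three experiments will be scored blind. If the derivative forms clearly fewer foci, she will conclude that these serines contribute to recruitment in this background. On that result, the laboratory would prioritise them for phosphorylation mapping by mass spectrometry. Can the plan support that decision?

Let's start with what the protein has to do to appear as a focus. It must be made, enter the nucleus, assemble with partners and bind damaged chromatin. A failure in the first two steps would mimic a recruitment defect, but she is checking both. The γH2AX measurement covers a gross difference in damage or upstream signalling.

Assembly is the vulnerable step here, since the parent relies on DYNLL1. Could the substitutions simply destroy its binding motifs? They lie more than 900 residues away, so neither motif is altered. The Tudor and ubiquitin-recognition regions that bind chromatin are further away still. Misfolding is also a poor explanation for six substitutions in a disordered stretch. The amino terminus might influence assembly indirectly, but that would still be a contribution to recruitment in this background.

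Then the focus has to be seen. If the substitutions spoiled an antibody epitope, she could lose staining without losing recruitment. But that would also weaken the diffuse nuclear signal, which she will be examining for localisation, including in unirradiated cells. Empty vector reveals nonspecific staining, and three blind experiments address scoring bias and day-to-day variation.

What about the interpretation? Alanine removes a hydroxyl group as well as the possibility of phosphorylation, so fewer foci would not prove that ATM modifies these residues, or show which of the six matter. Nor need the effect hold in wild-type 53BP1, where normal oligomerization could mask it. She claims none of that, though. Her conclusion concerns these serines in this background, and mass spectrometry is the appropriate next step for asking whether they are phosphorylated.

So yes, a clear reduction with those checks comparable would support both her conclusion and the decision to prioritise the sites. She should go ahead as planned.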